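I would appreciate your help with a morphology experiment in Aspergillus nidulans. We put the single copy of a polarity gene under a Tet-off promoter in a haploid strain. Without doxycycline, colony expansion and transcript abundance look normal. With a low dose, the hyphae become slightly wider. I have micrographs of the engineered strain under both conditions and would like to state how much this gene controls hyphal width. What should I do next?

Start by measuring hyphal width in the parent. Your untreated hyphae may already be swollen from losing native control of the gene, even though the colonies and transcript look fine. Your present images would then capture only the extra swelling.

Integrate the gene, with its own promoter and terminator, into the engineered strain. Image this add-back, the parent and the engineered strain together, with and without your low dose, using independent cultures.

With W as parental width, U as untreated engineered width and R as repressed width, report U/W, R/U and the total effect, R/W. Should doxycycline change the parent, divide R by that fold change first.

Examine U/W before the others. A confidence interval tight around 1 justifies your original comparison. Wider untreated hyphae that the add-back corrects mean the gene does more than repression suggested. Without rescue, suspect another mutation, the cassette or the add-back itself.

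Confirm the outcome in a second transformant. The frequency of such baseline defects is unknown, and even your total effect may be smaller than a deletion's.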